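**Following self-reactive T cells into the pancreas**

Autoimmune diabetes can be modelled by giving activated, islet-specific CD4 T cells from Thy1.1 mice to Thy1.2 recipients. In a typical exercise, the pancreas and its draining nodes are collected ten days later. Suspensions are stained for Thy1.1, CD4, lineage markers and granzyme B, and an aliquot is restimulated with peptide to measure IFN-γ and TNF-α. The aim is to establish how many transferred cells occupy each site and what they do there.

Define the transferred population by Thy1.1 before looking at CD4. Activated cells facing persistent antigen can yield CD4-negative descendants with more granzyme and less cytokine co-production. Where these occur, the customary CD4 gate makes the infiltrate appear smaller, less cytotoxic and more polyfunctional than it is.

1. Record input purity and CD4 expression, and harvest without CD4 enrichment.
2. Select live singlets, then Thy1.1-positive events, placing the boundary with matched mice given no cells.
3. Measure the CD4-negative fraction, f, in unstimulated aliquots, because restimulation can itself lower CD4.
4. Verify that these cells express TCRβ, respond to islet peptide and lack CD8, B-cell, NK, myeloid and erythroid markers.
5. Report numbers and function for all donors, then for each subset. Total donors equal the CD4-positive count divided by (1 − f).

The evidence for this behaviour comes from a single specificity in mouse melanoma, and it may not hold in islets. Determine f at each site and time point. If it proves negligible, the two gating orders will agree.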